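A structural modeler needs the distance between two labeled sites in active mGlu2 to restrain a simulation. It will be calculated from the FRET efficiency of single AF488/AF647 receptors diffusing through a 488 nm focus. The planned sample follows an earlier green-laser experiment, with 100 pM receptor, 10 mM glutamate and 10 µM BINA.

A burst lasting t contains signal plus background b × t in each channel. With ideal detection and donor-channel background, acceptor and donor signals A and D give apparent E = A/(A + D + bt). Since r = R₀(1/E − 1)^(1/6), background inflates the distance.

BINA raises b at 488 nm. Subtracting bt corrects detected bursts but cannot recover buried ones, so first cut BINA to 1 µM, which still gives full reorientation with saturating glutamate. Then subtract per channel and calculate r. Support is qualitative and from one setup, so measure b in matched blanks.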